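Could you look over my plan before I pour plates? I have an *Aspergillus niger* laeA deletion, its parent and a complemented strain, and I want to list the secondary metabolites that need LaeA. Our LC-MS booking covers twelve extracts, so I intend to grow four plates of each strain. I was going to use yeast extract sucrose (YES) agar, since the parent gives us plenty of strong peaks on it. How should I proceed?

Whether a metabolite needs LaeA depends on what the fungus is growing on. On YES, mutants lacking LaeA still make asperrubrol, atromentin and JBIR86, yet all three require it on Czapek yeast autolysate (CYA) agar. Your plan could miss about half of the affected compounds. Spend your twelve extracts on CYA, where the parent makes nearly as many metabolites.

1. For each liter, combine 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g KCl, 0.5 g MgSO₄·7H₂O, 10 mg FeSO₄·7H₂O, 10 mg ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar.
2. Grow all three strains in darkness at 25 °C for seven days.
3. Cut three plugs from each plate and extract them with ethyl acetate, dichloromethane and methanol. Dry the extracts and redissolve them in methanol.
4. Compare peak areas for gains as well as losses. Include peaks the parent lacks, because aspernigrin A appears on CYA once LaeA is gone.
5. Check that complementation reverses each change.
6. Measure culture pH. The deletion impairs acidification, which could shift metabolites indirectly, so repeat at controlled pH if the strains differ.

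Label your list as dependence on CYA. An unchanged peak means LaeA is dispensable there, and a compound neither strain makes is untested. If an expected loss fails to appear, try a leaner medium before calling the compound independent.

If you get another booking, add liquid nitrate minimal medium, where BMS-192548 can rise enormously in the mutant. It only supplements the plates, since you should expect atromentin and JBIR86 on agar alone. Adding YES would cover pyrophen and let you check the bypass in your own strains. That check is useful because this advice rests on one laboratory lineage and one agar harvest time.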